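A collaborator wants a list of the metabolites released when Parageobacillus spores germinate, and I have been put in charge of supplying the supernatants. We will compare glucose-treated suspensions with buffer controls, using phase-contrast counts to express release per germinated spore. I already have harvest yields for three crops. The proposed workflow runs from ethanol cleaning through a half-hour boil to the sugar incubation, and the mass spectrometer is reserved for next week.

Everything downstream requires spores that actually germinate. Ethanol and boiling each prime them separately, but in that order they can wipe out nearly all the sugar response. We would be profiling mostly dormant suspensions and dividing by a fraction too small to measure.

I will keep only the ethanol: 50% for an hour at 25 °C, then four water washes. Extra washing would not make the boil harmless. Before submitting anything, I will check under the microscope that four hours in glucose at 55 °C produces clearly more darkened spores than buffer does.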